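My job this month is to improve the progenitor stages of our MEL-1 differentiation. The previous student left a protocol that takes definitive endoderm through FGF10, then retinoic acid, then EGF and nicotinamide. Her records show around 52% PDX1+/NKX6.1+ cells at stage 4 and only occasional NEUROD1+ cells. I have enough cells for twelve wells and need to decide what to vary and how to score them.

Most people would first adjust growth factors to push double-positivity higher. With BMP uninhibited, though, I might just gain progenitors that express intestinal genes and barely make endocrine cells. I'll include CDX2 in the stain and score triple-positives over all PDX1+/NKX6.1+ cells, comparing her recipe with and without 50 ng/mL Noggin from stage 2 through stage 4. I want that share down and progenitor numbers preserved.

That alone won't settle it, because a stage 2 LDN193189 pulse can achieve both without raising yield. Noggin isn't widely validated either, so I'll induce sister wells and choose on C-peptide/NKX6.1.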